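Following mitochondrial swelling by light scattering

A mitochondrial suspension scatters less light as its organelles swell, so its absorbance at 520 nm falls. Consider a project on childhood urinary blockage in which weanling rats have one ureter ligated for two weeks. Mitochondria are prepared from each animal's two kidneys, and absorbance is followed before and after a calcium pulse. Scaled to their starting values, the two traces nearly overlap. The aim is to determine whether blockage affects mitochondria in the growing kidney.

Overlapping traces can come from two damaged preparations. The unligated kidney faces a greater filtration load and the same circulating signals as its partner, and any change common to both disappears when they are compared. The evidence for this comes from a narrow set of conditions in male mice, so test it directly in young rats.

1. Most importantly, run a cohort that includes sham-operated littermates. Prepare sham, unligated and ligated kidneys in the same session, at one protein concentration.
2. Record absolute absorbance as well as the calcium response, (initial − final)/initial. Scaling conceals a low starting value, and mitochondria that are already swollen may respond little.
3. For both readouts, compare each side with sham, and compare the sides as pairs, giving confidence intervals throughout. Ligated versus sham measures the effect of blockage. The unligated side qualifies as normal only if its interval against sham excludes an important difference.
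4. Use EGTA and cyclosporin A controls before attributing low absorbance to permeability transition, since purity also affects scattering. Compare mitochondrial recovery, although equal yields do not prove health.

Swelling in the cuvette does not establish swelling in the animal.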